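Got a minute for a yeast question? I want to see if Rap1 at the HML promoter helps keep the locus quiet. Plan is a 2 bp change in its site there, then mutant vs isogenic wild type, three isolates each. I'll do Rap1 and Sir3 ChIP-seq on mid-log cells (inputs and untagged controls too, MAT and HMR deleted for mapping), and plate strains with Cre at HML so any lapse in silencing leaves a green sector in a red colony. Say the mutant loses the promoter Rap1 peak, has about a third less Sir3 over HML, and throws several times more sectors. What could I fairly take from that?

The natural reading is that Rap1 bound at the promoter helps keep HML silent. The lost peak shows that the mutation worked, lower Sir3 points to weaker silent chromatin, and extra sectors show that silencing lapses more often.

That attribution would fail if the edit also changed Rap1 binding elsewhere enough to affect silencing indirectly. But you're changing two bases of DNA and leaving the protein intact. Emptying one site frees a molecule or so from a pool of thousands spread over hundreds of sites, which is far too little to shift occupancy elsewhere. Three independent isolates behaving alike would make a stray mutation an unlikely explanation, and your Rap1 ChIP-seq will show the other peaks anyway, so this needs no extra experiment.

The two readouts also support each other well. Sir3 ChIP averages over the population, whereas Cre turns even a brief lapse into a permanent mark, so a modest drop in Sir3 can readily accompany several times more sectors. And since Rap1 activates this promoter when it isn't silenced, losing the site should, if anything, make Cre harder to express and lead you to undercount lapses.

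So the natural reading holds. You can fairly say that the promoter Rap1 site acts locally to support Sir3 occupancy and stabilise HML silencing. It strengthens silencing without being essential for it, since most Sir3 remains and the colonies are still largely red.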